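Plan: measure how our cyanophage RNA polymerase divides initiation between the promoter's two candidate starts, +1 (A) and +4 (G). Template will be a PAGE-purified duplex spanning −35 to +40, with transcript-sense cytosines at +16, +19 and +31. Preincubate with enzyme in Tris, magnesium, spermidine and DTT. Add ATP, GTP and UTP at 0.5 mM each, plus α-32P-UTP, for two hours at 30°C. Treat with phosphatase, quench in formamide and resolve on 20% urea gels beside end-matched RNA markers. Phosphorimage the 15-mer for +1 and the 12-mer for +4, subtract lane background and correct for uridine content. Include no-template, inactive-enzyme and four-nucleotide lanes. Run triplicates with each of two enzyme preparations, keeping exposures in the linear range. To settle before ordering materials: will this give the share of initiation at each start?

Let's write out everything that could land in the two bands. Without CTP, the polymerase should stop after +15, giving a 15-mer from +1 and a 12-mer from +4. Phosphatase treatment and matched markers deal with end-dependent mobility, and the uridine correction deals with unequal labeling. But length identifies the start only if the stop holds.

We are giving a stalled polymerase two hours with three nucleotides at 0.5 mM each. Trace CTP or misincorporation could readily carry some transcripts past +16. They would then stop before the next cytosine, at +19. A transcript running from +1 to +18 is an 18-mer, but one running from +4 to +18 is exactly 15 nucleotides long. We would remove signal from the +4 band and credit it to +1.

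Would we notice? The no-template and inactive-enzyme lanes would be empty, the four-nucleotide lane would show runoff, and both enzyme preparations could agree. The two 15-mers might separate slightly by composition, but we cannot rely on that. An 18-mer would be a warning, yet it lies outside the bands we plan to measure. As a rough illustration, an even split with 30 percent readthrough would appear as 59 percent initiation at +1.

The long incubation also allows release and reinitiation. That need not distort the shares, since each new round chooses its start afresh. Abortive products go uncounted, so our answer describes productive initiation, which is the usual meaning for this assay.

As written, the plan carries a real risk of overstating +1. I am sure of the length overlap, though unsure how much readthrough this enzyme allows. I would make two changes. First, order the duplex with the +19 cytosine replaced, so that readthrough continues to +30 and gives distinct 30-mer and 27-mer products, each assignable to its start. Second, replace the two-hour incubation with a short time course, roughly one to fifteen minutes, and take the ratio where it is stable and readthrough is minimal.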